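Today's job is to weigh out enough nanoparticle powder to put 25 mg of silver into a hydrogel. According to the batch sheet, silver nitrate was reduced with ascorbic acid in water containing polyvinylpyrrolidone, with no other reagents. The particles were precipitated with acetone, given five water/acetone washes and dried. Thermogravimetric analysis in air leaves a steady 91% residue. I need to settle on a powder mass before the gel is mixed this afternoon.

A residue like this arises because heating in air drives off moisture and burns away organic matter, leaving the metal and any other involatile material. Reading it as silver is sound when nothing else in the powder can survive the furnace.

That condition can fail after a sodium borohydride reduction. The reagent turns into sodium borate, acetone throws the salt down with the particles, and it stays in the pan even when the curve looks perfectly flat.

This batch was reduced with ascorbic acid, and none of its ingredients supplies boron or sodium. Leftover acid and its oxidation products are organic, so they burn off along with the polymer. There is no borate to correct for, and I have no reason to book diffraction time to look for it.

I will take the silver fraction as 0.91. The amount needed is 25 mg divided by 0.91, or 27.5 mg of powder. I will weigh it in the same dry condition as the analysed sample, enter the calculation on the batch sheet and mix the gel.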